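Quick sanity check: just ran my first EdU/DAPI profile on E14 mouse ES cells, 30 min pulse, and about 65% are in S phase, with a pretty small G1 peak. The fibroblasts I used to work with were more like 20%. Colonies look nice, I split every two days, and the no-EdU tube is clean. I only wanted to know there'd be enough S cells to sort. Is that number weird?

No, 65% is normal for E14 cells. Mouse ES cells in serum and LIF typically have around 60 to 70% in S phase, because they divide roughly every 12 to 14 hours and spend only a few of those in G1. That also explains your small G1 peak. Fibroblasts spend much longer in G1, so 20% is about right for them.

You'll have plenty to sort. Five million cells contain over three million in S, and even after losing half during fixation and washing, that's far more than the 20,000 to 100,000 or so per fraction commonly collected for replication timing.

A few things help on the day:

- Harvest a day or two after splitting, while the cells are still subconfluent, and keep that timing consistent between replicates.
- Dissociate thoroughly, filter just before sorting, and gate singlets on DAPI area against width, since ES cells like to stick together.
- Keep DAPI on a linear scale and use this EdU plot to guide your gates, because the edges of S are hard to see from DNA content alone when G1 is small.

Go ahead and book the sorter.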